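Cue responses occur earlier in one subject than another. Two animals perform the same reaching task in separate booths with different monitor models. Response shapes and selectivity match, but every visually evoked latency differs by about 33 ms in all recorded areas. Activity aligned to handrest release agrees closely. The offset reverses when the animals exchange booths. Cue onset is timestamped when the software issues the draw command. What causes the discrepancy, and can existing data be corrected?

The monitors almost certainly differ in display lag. Your timestamp marks the draw command, and the cue appears about 33 ms later in one booth, equivalent to two frames at 60 Hz. The reversal with booths and the agreement at handrest release rule out a difference between animals. Internal monitor processing is the likeliest source, followed by extra buffering in that booth's graphics driver or compositor.

The existing data can be corrected, provided the lag has been stable.

1. Measure both booths before changing any settings. Tape a photodiode at the cue location, record it on the acquisition system, and run a few hundred trials of the real task. Position matters because screens take most of a frame to scan from top to bottom.

2. Add each booth's median delay from command to light to its cue timestamps, keeping the originals. Assign corrections by booth and session, since the animals swapped.

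3. Check the spread of delays. A millisecond or two is harmless for most analyses. If delays jump by whole frames, use the mean delay to correct average timing, but accept that old single trials will retain that jitter and onsets will be slightly smeared.

4. Recompute everything referenced to a visual event, including analysis windows and reaction times if the go signal was on screen. Alignment to handrest release needs no change.

If the original setup can't be measured, estimate the offset from each animal's own latency change between booths and shift the slower booth's cue timestamps later by that amount. This makes the animals comparable, although absolute latencies will still include the faster display's unknown lag.

For future sessions, swap the monitors once to see whether the lag follows the screen or stays with the computer, then disable image processing or extra buffering accordingly. Keep a photodiode on a corner patch drawn in the same frame as the cue, so every trial has a measured onset.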